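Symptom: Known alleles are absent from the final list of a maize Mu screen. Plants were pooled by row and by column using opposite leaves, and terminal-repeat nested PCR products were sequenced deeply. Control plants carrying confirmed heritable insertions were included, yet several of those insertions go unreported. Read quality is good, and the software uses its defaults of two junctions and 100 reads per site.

Likely cause: The defaults reject real insertions. Junctions amplify very unequally, even at the two ends of one element, so deep sequencing can still leave sites faint or one-ended. Each insertion's yield does repeat across pools.

Remedy: Disable both requirements. Sum the ends at one coordinate, accepting either alone, and normalize for pool depth. Set a low floor from background in unrelated pools. Call sites above it in exactly one row and one column, since somatic insertions should reach only one of the opposite leaves. Confirm weak and one-ended calls in progeny.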